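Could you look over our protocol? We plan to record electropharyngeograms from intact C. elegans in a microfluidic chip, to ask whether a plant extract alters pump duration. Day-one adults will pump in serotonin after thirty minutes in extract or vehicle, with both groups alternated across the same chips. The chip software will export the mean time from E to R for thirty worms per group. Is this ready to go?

Variation between chips is the obvious concern, but alternating the groups takes care of it.

I'm more interested in your software's finish line, which is a signal that is easy to detect and arrives before the movement is complete. With any marker of that sort, the last stage can stretch while the reported time stays put.

In the pharynx, R signals corpus repolarization, and the terminal bulb follows at the much smaller r spike. An extract that held the bulb contracted could be written off as inactive. In light-paced wild-type cut heads, nemadipine-A can lengthen E-to-r without detectably changing E-to-R. Results vary among labs, and for serotonin-driven worms in a chip this is only a suspicion, so run a pilot first.

Export raw traces from both groups and look after each R for a small, repeating deflection of the same polarity, continuing up to the next pump. Mark it blind, never put R in its place, and note how often it is scorable in each group. If your chip doesn't resolve r, immobilize worms on 10% agarose with polystyrene beads and film the grinder from first movement to greatest displacement. Use a channelrhodopsin strain paced at 1 Hz if you can, because fast pumping may shrink differences. Only report unchanged pump duration if E-to-r or the video supports it.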